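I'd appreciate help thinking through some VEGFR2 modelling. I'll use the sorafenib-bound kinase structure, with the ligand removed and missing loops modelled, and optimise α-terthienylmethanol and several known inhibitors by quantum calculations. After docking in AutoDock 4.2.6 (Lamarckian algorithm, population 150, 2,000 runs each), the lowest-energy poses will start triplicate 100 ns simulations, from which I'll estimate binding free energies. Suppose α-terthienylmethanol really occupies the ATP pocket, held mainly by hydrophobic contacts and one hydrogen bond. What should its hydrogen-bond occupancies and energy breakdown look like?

The expected pattern follows from the ligand's structure. α-Terthienylmethanol consists of three linked thiophenes and one hydroxymethyl group. Thiophene sulfur is a poor acceptor, so essentially all conventional hydrogen bonding must involve the hydroxyl, while the rings provide a broad, polarisable surface for nonpolar contacts.

One concern is that the sorafenib-bound kinase is in the DFG-out conformation, with an open back pocket that could attract a slender hydrophobic ligand. This would matter if it drew the molecule entirely out of its true site. The adenine region remains accessible in that structure, however, so the effect is more likely to concern the exact pose and hydrogen-bond partner than the overall character of binding.

A second concern is that the hydroxyl rotates freely and can exchange protein partners for water. A real hydrogen bond may therefore score well below 100%, depending on the geometric cutoffs. Brief breaks are normal, and only sustained loss accompanied by ligand drift would argue against the pose.

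The simulations should thus show about one ligand–protein hydrogen bond, fluctuating mostly between zero and one and occasionally reaching two. One partner should dominate, with an occupancy of very roughly 40 to 90%, while others remain transient. Plausible partners are the hinge backbone at Cys919 or Glu917, or Glu885 or Asp1046 for a deeper pose. In an MM/PBSA or MM/GBSA breakdown, van der Waals energy should be the largest favourable term, roughly −30 to −40 kcal/mol. Electrostatics should add roughly −5 to −15, offset or exceeded by unfavourable polar solvation, and nonpolar solvation should contribute a few favourable kcal/mol. Residues such as Leu840, Val848, Ala866, Val916, Phe918, Leu1035 and Phe1047 should supply much of the binding. The total should be favourable but probably weaker than for sorafenib, and is best read as a comparative score rather than an absolute affinity.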